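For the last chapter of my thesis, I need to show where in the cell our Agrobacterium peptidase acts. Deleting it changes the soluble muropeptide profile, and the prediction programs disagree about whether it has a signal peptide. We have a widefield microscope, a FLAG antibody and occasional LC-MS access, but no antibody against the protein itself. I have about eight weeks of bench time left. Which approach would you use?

I'd fractionate cells expressing a C-terminally FLAG-tagged copy, since your question is really cytoplasm versus periplasm, and widefield imaging struggles to settle that. Keep the tag off the N-terminus, where it could block export or be cleaved. Express it from its own promoter in the deletion strain, and use one LC-MS session to confirm that it restores the muropeptide profile. That profile alone can't place the enzyme, because changes in the wall carry through to the soluble fragments. If yours is a shift toward tetrapeptide, look for UDP-MurNAc-tetrapeptide in the deletion strain's data, since a buildup would favour a cytoplasmic recycling role.

Prepare periplasm by lysozyme and EDTA treatment in 20% sucrose, lyse the spheroplasts, and spin at 100,000 g for an hour to separate membranes from cytoplasm. Blot equal cell equivalents. Agrobacterium can fractionate untidily, so include FLAG-tagged periplasmic and cytoplasmic controls of different sizes, which your one antibody will detect.

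In parallel, build a version lacking the putative signal peptide and another with a known signal peptide. If only the cytoplasmic version rescues, and both are expressed, you have evidence for where it acts as well as where it sits. Check the annotated start codon first, because a wrong one often explains conflicting predictions.

Allow three weeks for strains, three for blots and LC-MS, and two for repeats. If fractions stay mixed, fall back on a PhoA fusion, which is active only after export, so clone that now too. For a picture, use mCherry, which fluoresces in the periplasm, and check that the fusion stays intact.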